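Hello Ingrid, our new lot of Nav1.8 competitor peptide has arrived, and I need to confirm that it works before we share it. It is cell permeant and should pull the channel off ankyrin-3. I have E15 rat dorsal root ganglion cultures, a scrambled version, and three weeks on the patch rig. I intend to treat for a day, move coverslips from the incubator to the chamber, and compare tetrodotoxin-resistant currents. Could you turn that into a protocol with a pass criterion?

Add one step: sensitize the neurons just before you patch them. At rest, even a good lot will look inactive, however many cells you collect. The likely reason is that protein kinase A sends extra channels to the membrane, where ankyrin shields them from endocytosis. Your peptide needs that pool to act on.

1. Pilot the stimulus on scramble-treated cells. Total sodium conductance may roughly double, making it an easier check than the modest tetrodotoxin-resistant rise. Also find a peptide concentration that stimulated cells tolerate.
2. Allocate most coverslips to stimulated peptide and stimulated scramble, with a few of each left unstimulated.
3. Apply the peptides 24 hours ahead.
4. **Give each coverslip 250 µM 8-Br-cAMP for 30 minutes at 37°C, then record straight away.** Stagger the incubations and use equally short recording windows, because the effect may wear off.
5. Patch cells under 30 µm in sodium-isolating solutions with 500 nM tetrodotoxin, alternating treatments within each day.
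6. From a holding potential of −70 mV, deliver 100 ms steps from −60 to +60 mV in 10 mV increments, with 60–80% series resistance compensation.
7. Divide peak current density by its driving force: Gmax = Imax/(Vtest − Vrev), using the sodium reversal potential of your solutions.
8. Aim for 16 × (SD/difference)² cells per main group. If the scatter equals the expected difference, that means about 16 for 80% power.

Pass the lot if the culture-adjusted confidence interval shows lower conductance than stimulated scramble. A drop of a third or so is plausible, but do not make that a cutoff. The evidence is thin, so calibrate on your own cultures. Fail the lot only if sensitization worked and the interval excludes a minimum effect you chose beforehand. Otherwise, repeat. If resting cells also lose current, look for toxicity or direct block.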